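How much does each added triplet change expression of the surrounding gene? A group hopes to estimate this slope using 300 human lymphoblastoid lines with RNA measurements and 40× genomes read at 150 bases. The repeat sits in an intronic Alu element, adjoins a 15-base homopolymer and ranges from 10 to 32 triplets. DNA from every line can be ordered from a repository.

The slope depends heavily on the longest alleles, so first consider how they get measured.

At depth C and read length R, reads from one allele start at a rate of C/(2R) per base. To cover a repeat of length L, including its homopolymer, plus F anchoring bases on each side, a read must start within a window of about R − L − 2F bases. Multiplying gives:

Expected spanning reads ≈ (C/2) × (R − L − 2F)/R.

With F = 15, ten triplets (L = 45) receive ten reads, while 32 triplets (L = 111) receive 1.2. Under Poisson sampling, the longer allele has none about 30% of the time. Alu flanks reduce usable support further. This is one likely reason standard callers can miscall most carriers of longer alleles, although evidence across loci is thin.

A missed allele can look like a clean homozygote, so selective retesting cannot rescue the slope. Nor can one assume that all callers err downward. Making R and C large for every line removes the shortage, which leads to these steps.

1. Use the short reads to assign SNP haplotypes, and order DNA for every line in the regression.
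2. Amplify by long-range PCR from unique flanks, recording sizes on a gel.
3. Sequence purified products to about 3,000 nanopore reads through the repeat per line. The minimum is not established.
4. Use one basecalling model, since systematic offsets do not average away and can reach a few units at some repeats.
5. Call both alleles with TRGT or a similar tool, using identical boundaries.
6. Inspect reads, especially where calls contradict the gel or haplotype. PCR can stutter or lose the longer allele.
7. Size a subset, including long alleles, by capillary electrophoresis before treating counts as exact.

Only then regress expression on triplet count.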